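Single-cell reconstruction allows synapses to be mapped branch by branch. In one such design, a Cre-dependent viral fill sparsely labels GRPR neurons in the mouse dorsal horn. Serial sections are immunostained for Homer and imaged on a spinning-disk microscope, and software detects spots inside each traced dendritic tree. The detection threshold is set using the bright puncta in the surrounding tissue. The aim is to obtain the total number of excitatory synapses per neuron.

These totals will be too low. Many synapses on GRPR neurons show little Homer staining, although adjacent synapses stain well and the cells' Homer1 mRNA is normal. Instead, co-inject Cre-dependent AAVs encoding PSD95-tagRFP and GFP, keeping labelling sparse. Reconstruct only cells expressing both, and count tagRFP puncta within their spines and shafts. Because the tag may miss synapses or alter their number, check that most spines contain a punctum, that puncta face glutamatergic boutons, and that spine density matches fill-only controls.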